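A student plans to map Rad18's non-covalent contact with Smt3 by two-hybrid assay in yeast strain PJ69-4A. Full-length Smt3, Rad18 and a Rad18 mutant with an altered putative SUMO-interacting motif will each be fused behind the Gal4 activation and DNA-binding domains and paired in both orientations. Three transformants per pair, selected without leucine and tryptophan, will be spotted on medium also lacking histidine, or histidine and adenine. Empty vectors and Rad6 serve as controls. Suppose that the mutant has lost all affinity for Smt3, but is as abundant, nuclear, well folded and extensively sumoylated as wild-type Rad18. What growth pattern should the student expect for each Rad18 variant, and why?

Full-length Smt3 retains its C-terminal diglycine, and the Gal4 domains are attached at the other end. The host can therefore process the fusion and conjugate it to substrates, including Rad18. A covalent link joins the two Gal4 domains just as a binding interaction does, and even a small conjugated fraction can activate a sensitive reporter. This matters here because the mutant is sumoylated as extensively as the wild type.

**Both variants should therefore grow with Smt3** on medium lacking histidine, probably in both orientations. They may also both grow without adenine, although this stricter selection could show weaker growth of the mutant if non-covalent binding supplies much of the signal. Both should grow with Rad6, and empty-vector pairs should not grow unless a fusion self-activates. Neither control distinguishes binding from conjugation, so the mutant's growth could wrongly suggest that the motif is dispensable.

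The student should use non-conjugatable Smt3, truncated before the diglycine. Wild-type Rad18 should then grow if its binding is strong enough to detect, while the mutant should resemble the empty vector.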